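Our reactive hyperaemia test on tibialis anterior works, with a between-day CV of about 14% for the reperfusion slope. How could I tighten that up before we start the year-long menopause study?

Probe repositioning is probably your best target, although 14% is already typical. Record the site against bony landmarks, photograph it and make a transparent template for each participant. Keep the operator and device constant.

Use a rapid-release cuff at a fixed pressure, typically 250 mmHg for five minutes, with the foot supported. Mark release precisely and fit the first ten seconds by script. Averaging two occlusions about 15 minutes apart should help further.

Standardise time of day, room temperature and 15 minutes of supine rest, after an overnight fast without caffeine and 24 hours without hard exercise. Test women who still cycle in the early follicular phase, and log hormone therapy and local fat thickness throughout.

Recheck the CV in about ten women. If it barely improves, duplicate the baseline and final visits.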